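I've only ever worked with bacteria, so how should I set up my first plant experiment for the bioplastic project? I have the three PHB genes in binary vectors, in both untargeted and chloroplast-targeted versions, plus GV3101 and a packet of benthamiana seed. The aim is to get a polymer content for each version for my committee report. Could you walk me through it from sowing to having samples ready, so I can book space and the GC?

Allow about eight weeks, and compare untargeted, targeted and empty vector using six plants each. You'll also need a P19 strain to suppress silencing, and ideally a GFP control.

- Sow on moist compost at 22 to 25 °C with 16 hours of light. Pot up 24 seedlings individually at two weeks, and sow a backup batch.
- Meanwhile, transform each plasmid separately into GV3101. Colonies take two to three days at 28 °C.
- At four to five weeks, before flowering, resuspend overnight cultures in 10 mM MES pH 5.6, 10 mM magnesium chloride and 150 µM acetosyringone. Mix the three strains and P19 at OD600 0.2 each, and leave for two hours.
- Infiltrate the undersides of three young, expanded leaves per plant with a needleless syringe, marking the wet areas. Practise on spares first.
- On day 5, harvest one leaf's marked area per plant, which may suffice for the targeted version. Cytosolic PHB accumulates slowly and may be undetectable this early, so re-infiltrate the other two on every plant with fresh cultures and harvest on day 13, sooner only if they're dying.
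- Pool by plant and harvest day, freeze-dry and grind.
- Weigh about 25 mg, wash with warm ethanol and dry. Heat in acidified methanol and chloroform with an internal standard at 100 °C for three to four hours, then add water and keep the lower layer.

Book three GC days in week eight for about 50 vials, including PHB standards treated identically, and report percent dry weight for each harvest day. Choose GC-MS if possible, as the untargeted version may be low even on day 13. Falling below detection then is still a reportable result.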